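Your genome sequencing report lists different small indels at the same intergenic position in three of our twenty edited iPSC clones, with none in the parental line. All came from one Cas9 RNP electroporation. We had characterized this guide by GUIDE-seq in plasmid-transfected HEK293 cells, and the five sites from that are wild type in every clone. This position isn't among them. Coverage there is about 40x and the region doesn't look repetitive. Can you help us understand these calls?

These are most likely real Cas9 off-target edits. Different indels at one position imply independent cutting and repair, whereas a pre-existing variant would be identical across clones. GUIDE-seq in HEK293 can miss sites because of its detection limit and possibly differences in chromatin, repair, delivery or sequence. Although plasmid generally causes more off-target editing than RNP, all five hits can be clean in your iPSCs while another site is cut.

I would check in this order:

1. Inspect the reads, then Sanger sequence the three clones and the parent. If the indels don't confirm, they are calling artifacts, though that is unlikely in unique sequence at 40x.
2. Align the guide to both strands, allowing about six mismatches or a bulge. Look for an NGG, NAG or NGA PAM roughly three bases from the indels.
3. Compare the parental sequence with the reference. A variant that creates a PAM or removes a mismatch would explain the HEK293 result well. If it is heterozygous, the indels should all lie on that allele.

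The simplest fix is to proceed with two or three of the other seventeen clones, after checking for larger deletions or loss of heterozygosity here, which can masquerade as wild type. If you need an affected clone, check for overlap with regulatory elements first.

Run a computational off-target search against your parental genome, add this site and the predicted ones to your screening panel, and check them in the clones you keep. For future edits, use high-fidelity Cas9 RNP, deep sequence the whole panel in the edited iPSC pool, and change guides if cutting persists.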